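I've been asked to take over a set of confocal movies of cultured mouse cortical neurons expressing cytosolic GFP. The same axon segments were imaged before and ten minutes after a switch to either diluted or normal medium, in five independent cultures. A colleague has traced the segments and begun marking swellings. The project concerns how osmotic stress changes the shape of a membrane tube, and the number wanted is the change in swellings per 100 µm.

Counting swellings on filled axons makes me ask what the count is meant to represent. If it stood for synapses, I would have two errors to deal with, since swellings can be non-synaptic and synapses can sit between them. Those errors vary between preparations and labs, and I would have to check them by electron microscopy or give a sensitivity range.

Here the quantity wanted is shape, which is what a cytosolic fill shows. A swelling counts whether it holds vesicles, a mitochondrion or only fluid, and a synapse on a smooth stretch has no bearing on the question. Ordinary count over length is the right measure, so I'll proceed with it.

1. I'll write down one definition of a swelling, based on width relative to the neighbouring shaft, and use it for every image.
2. I'll confirm that the imaging settings match and that each segment stays within the stack at both times.
3. I'll hide the treatment and time labels, then finish the marking and review the existing marks under the same rule.
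4. For each segment and time, I'll calculate 100 × N / L, with N the swelling count and L the traced length in micrometres.
5. I'll subtract each segment's starting value from its ten-minute value, which accounts for swellings that were already there.
6. I'll average those changes within each culture and condition, then compare diluted with normal medium across the five cultures. The normal-medium dishes cover any effect of the exchange or the imaging itself.

The figure will show each culture's paired values and the mean difference with its confidence interval. Its axis will read "change in swellings per 100 µm".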